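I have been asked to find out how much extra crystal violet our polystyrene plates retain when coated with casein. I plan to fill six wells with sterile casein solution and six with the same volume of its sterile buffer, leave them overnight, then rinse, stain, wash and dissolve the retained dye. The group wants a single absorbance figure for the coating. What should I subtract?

Protein and crystal violet together make me stop and think about the blank. The trouble comes when a sterile well is used to represent the background under a thin biofilm. Sterile medium with protein can hold more dye than a culture with that protein, and taking one from the other then yields less than no biofilm.

Am I asking a sterile well to stand in for a culture? No, there are no bacteria anywhere on this plate. Both groups share the plastic, buffer, incubation and washes, and they differ only in the casein. If the coated wells come out much darker, that extra dye is exactly what I was asked to measure.

I should still handle all twelve wells together and check that the readings are in the instrument's linear range. After that, the ordinary calculation answers the question. I will subtract the mean of the buffer wells from the mean of the casein wells and report the difference, with its confidence interval, as extra dye retained with the coating.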